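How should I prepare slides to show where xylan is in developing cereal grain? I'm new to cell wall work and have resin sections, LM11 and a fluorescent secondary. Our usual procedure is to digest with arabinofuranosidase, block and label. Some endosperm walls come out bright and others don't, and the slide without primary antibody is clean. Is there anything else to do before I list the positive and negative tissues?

A wall can contain xylan and still bind no antibody. In differentiated oat, three to four subaleurone layers stay dark after arabinofuranosidase yet label strongly after NaOH, probably through loss of acetyl groups. Before calling anything negative, give neighboring sections 30 minutes in 2 M urea, a PBS rinse and then alkali. Pilot around 0.1 M NaOH for 30–60 minutes at room temperature, and rinse to neutral pH before blocking and labeling. Score tissues from these sections. Support comes from qualitative oat images, so check your cereal by comparing both treatments at matched settings.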